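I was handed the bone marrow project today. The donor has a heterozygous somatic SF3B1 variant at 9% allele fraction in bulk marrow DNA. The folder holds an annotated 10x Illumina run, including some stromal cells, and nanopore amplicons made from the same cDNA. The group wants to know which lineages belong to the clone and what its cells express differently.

A valid barcode and a clean consensus could still give me implausibly many mutants, well beyond the roughly 9% to 18% I expect. I need separate evidence that each molecule existed. Alongside permissive, barcode-only calls, I'll make strict calls requiring each barcode and UMI pair to appear under SF3B1 in the Illumina data. Only these will define the clone's lineages. Within those lineages, I'll use permissive calls for expression power, checking directions against strict calls. Stroma should be negative, but any mutants persisting there deserve a DNA check before I discard them.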